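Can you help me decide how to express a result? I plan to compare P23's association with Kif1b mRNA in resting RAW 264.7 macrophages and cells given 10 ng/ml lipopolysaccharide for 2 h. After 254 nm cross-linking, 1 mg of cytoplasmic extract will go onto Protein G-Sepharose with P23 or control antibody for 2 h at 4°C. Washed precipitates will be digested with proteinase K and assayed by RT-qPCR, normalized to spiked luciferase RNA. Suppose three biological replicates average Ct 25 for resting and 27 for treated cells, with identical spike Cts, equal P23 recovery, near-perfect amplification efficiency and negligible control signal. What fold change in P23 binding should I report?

With identical spike Cts and near-perfect efficiency, a two-cycle delay gives a treated-to-resting ratio of 2^−2, or 0.25. Equal P23 recovery and negligible control signal exclude precipitation yield and background as explanations.

The remaining question is whether lipopolysaccharide simply lowers the amount of Kif1b mRNA available, which the spike cannot reveal. To explain the whole result, three quarters of the cytoplasmic transcript would have to disappear in 2 h. That requires a half-life of an hour or less even if transcription stopped immediately. Such turnover is typical of cytokine and immediate-early messages, but unlikely for a motor protein transcript. With a roughly estimated half-life of four to eight hours, complete shutoff would lower abundance by only about 15 to 30%, leaving around a threefold drop in association per transcript. Induced decay is possible, but would have to be unusually strong to remove the effect.

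The result should be reported as a fourfold decrease in P23-associated Kif1b mRNA after lipopolysaccharide (0.25 of resting, a 75% reduction), normalized to the luciferase spike. Reduced binding is the likeliest reading. Expressing it specifically as the fraction of Kif1b mRNA bound would require dividing 0.25 by the treated-to-resting ratio in the input extracts.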